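Engineered bacteria are used to place phosphoserine at a stop codon. In strains lacking the termination factor RF1, failed insertion adds an ordinary amino acid instead, so a handsome yield can consist mostly of protein without phosphate.

Similarly, a fragment of the protein Alix grips its partner Gag at two sites. A mutation can break one grip while the other keeps a binding test positive. Both measurements record success without revealing its source.

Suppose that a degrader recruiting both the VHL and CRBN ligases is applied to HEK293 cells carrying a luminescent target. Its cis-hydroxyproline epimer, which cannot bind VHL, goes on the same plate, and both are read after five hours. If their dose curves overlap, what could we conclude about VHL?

When two routes deliver the same signal, that signal can persist with one broken. CRBN can sustain degradation as the spare grip sustains binding, inviting the mistaken verdict that VHL is idle.

There is a complication that neither parallel predicts. The epimer can equal or outperform its parent even when VHL does much of the work, probably because more of it is available inside the cell. That explanation rests on one compound pair.

Report VHL's contribution as unresolved. To resolve it, compare the parent's potency and degradation rate in matched wild-type and VHL-knockout cells. Then run CRBN tracer displacement for both compounds and divide the live-cell IC50 by the lysed-cell IC50. If lysed values agree, a lower ratio for the epimer suggests greater exposure.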